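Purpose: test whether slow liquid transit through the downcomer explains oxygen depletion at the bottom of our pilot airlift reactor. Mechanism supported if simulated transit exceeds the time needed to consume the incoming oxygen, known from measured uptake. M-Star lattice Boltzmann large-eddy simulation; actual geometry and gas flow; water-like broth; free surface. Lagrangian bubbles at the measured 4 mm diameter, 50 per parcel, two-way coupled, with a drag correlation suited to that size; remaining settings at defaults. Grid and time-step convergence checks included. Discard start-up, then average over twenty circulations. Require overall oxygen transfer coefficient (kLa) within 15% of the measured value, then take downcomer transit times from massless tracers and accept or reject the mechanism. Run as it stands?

The verdict rests on two times. Oxygen consumption time comes from measured uptake, while transit time comes entirely from the simulation, so the plan must establish that the simulated liquid circulates at the right speed.

Much is in its favor. Geometry, gas flow and bubble size are real, the drag law is appropriate, and a water-like broth removes rheology as a concern. Twenty circulations should give a usable mean, and massless tracers suit liquid transit. Each parcel concentrates about 1.7 mL of gas, which could distort local forcing, though strong grid sensitivity should appear in the convergence checks.

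Convergence, however, shows only that the chosen model is solved consistently. Circulation is set by the difference in gas holdup between riser and downcomer, balanced against friction and turning losses. Those depend on momentum coupling, lateral bubble motion, disengagement and wall treatment, some of which are left at defaults of untested suitability here.

Would the kLa criterion catch an error in them? With diameter fixed, kLa mainly reflects total gas holdup and a modeled transfer coefficient. Holdup depends on liquid velocity plus a bubble slip of roughly 0.23 m/s. For illustration, halving riser liquid velocity from 0.10 to 0.05 m/s raises holdup by only about 18% while doubling transit time, and ordinary uncertainty in the transfer coefficient could absorb that. The model could therefore pass its only experimental test and still give the wrong verdict on the mechanism.

I would not run it with this acceptance criterion. Measure downcomer liquid transit at the operating gas flow, for example by timing a salt pulse between two conductivity probes, and require the simulation to match it with an error smaller than the gap between transit and consumption times. Only then should the simulated tracers be used to accept or reject the mechanism.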